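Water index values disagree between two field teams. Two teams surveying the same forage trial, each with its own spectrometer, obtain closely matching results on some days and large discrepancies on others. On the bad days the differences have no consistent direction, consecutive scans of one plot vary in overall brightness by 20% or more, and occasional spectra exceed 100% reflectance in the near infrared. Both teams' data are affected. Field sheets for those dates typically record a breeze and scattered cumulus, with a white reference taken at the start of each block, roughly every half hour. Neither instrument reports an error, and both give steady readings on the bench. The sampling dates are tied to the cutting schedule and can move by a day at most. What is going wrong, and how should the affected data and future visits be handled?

The light is almost certainly changing between the white reference and the plot scans. Cumulus alters irradiance within seconds, and a reference taken in shade makes later sunlit plots read too high, even above 100%. Wind adds scatter but is probably secondary. To confirm, scan the panel repeatedly for five minutes on a similar day. If it stays steady while plots fluctuate, suspect canopy movement and average more scans.

For existing data, flag blocks with impossible reflectances or replicate brightness differing by more than about 5 to 10%, using one rule for both teams. A ratio index cancels uniform brightness changes, but clouds also alter spectral shape, so rescaling won't reliably rescue it. Exclude flagged blocks from the main analysis and report whether including them changes the conclusions. Even consistent scans can share a bad reference.

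On future visits, use your day's leeway to pick clear sky, or start in midmorning before cumulus builds. Otherwise, take panel readings immediately before and after each plot, with the sun well clear of cloud edges, and repeat if they differ by more than 2 to 3%. Have both teams share five plots each visit.

With fixed dates, the best investment is a dual-channel system recording incoming light simultaneously. On hopeless days, use a shrouded lamp, analyzed separately, or oven-dry weighed forage samples.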